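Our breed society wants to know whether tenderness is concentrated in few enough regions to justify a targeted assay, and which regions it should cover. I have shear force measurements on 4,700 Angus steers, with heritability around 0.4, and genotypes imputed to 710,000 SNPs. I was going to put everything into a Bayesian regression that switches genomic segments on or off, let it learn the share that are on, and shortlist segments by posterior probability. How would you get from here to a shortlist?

Every probability on your shortlist depends on that share, P, so settle it first. With about 150 SNPs per steer, a model with one common effect variance can switch on almost every segment, probably because each has enough markers to fit noise. Several chains may agree on that inflated answer. Giving segments their own variances leaves P near its initial value, because a tiny variance silences a segment as well as exclusion does.

Causal loci lie in the same places whatever the marker density, so learn P on a sparser panel and carry it over.

1. Define W windows of about 1 Mb and retain about 50,000 evenly spaced SNPs.
2. Within included windows, set each SNP's inclusion probability to min(1, k/m), where m is the window's SNP count and k = 10.
3. Use a common variance with prior mean Va/(H × P₀ × W × k). Here Va is additive genetic variance, H is mean heterozygosity and P₀ is the starting share.
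4. Run chains from 0.04 and 0.4, drawing P each iteration from Beta(1 + w, 1 + W − w), where w counts included windows.
5. Distrust estimates that follow their starts or approach one, which can happen even after thinning. Simulate traits with known P on your steers' genotypes. If recovery fails, thin further or present shortlists for several assumed values.
6. Fix P at the pilot's posterior mean and fit all 710,000 SNPs in the same windows, with k = 2 and the variance prior recalculated. Window-specific variances are now acceptable. Rank the windows from this run.
7. Repeat at the pilot's credible limits and see which candidates persist. If you narrow the windows for assay design, keep P × W roughly constant.

Tell the society that this approach rests on limited simulations, with the stages checked separately. Recovery is untested for real traits, rare variants and major genes, which matters because tenderness has some sizeable known loci.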